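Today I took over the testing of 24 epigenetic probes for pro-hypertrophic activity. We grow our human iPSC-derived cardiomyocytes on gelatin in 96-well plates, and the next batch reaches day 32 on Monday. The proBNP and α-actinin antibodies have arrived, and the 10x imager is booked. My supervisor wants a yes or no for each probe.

I should let qPCR for NPPA and NPPB decide all 24 answers. A probe could triple either transcript and still look like vehicle with both antibodies, so choosing samples from the images would lose real actives.

First I will confirm that one well yields enough RNA. Then I will dose for 24 hours in serum-free medium, below toxic levels, alongside vehicle, 100 nM endothelin-1 and 10 nM bryostatin-1. Bryostatin-1 stands in for the middling responses I could otherwise overlook.

Normalizing each Cq to the mean of ACTB and 18S gives ΔCq. Subtracting vehicle ΔCq gives ΔΔCq, and 2^−ΔΔCq is the fold change. My sample size will be four differentiations, with replicate wells averaged.

A "no" needs both positive controls to respond and both genes' confidence intervals to end below a threshold drawn from vehicle spread. Unclear probes get repeated. A "yes" will mean signaling, with growth still unproven.

I will keep the imager booking for context, but I won't fail a plate because endothelin-1 leaves the cells the same size.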